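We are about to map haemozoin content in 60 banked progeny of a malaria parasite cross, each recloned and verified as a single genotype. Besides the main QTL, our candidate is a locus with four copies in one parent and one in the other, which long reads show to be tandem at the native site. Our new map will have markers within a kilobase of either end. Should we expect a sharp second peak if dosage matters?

Mixed cultures often blur such maps, but your recloning and verification have dealt with that. What remains is that you are locating very precisely something whose size may vary. Close markers guard against recombination between marker and locus. They cannot reveal repeats being lost or added inside the locus, and neither can proof of where the parent's array sits.

Progeny with the amplified parent's markers could thus range from a single copy to more than the parent has. If losses are common, expect a low peak or none, even after adjusting for the main QTL, and a true dosage effect would look like a failed candidate. How often your particular array changes has to be measured.

Get a copy count for each of the 60 clones by quantitative PCR, using the culture in which you measure haemozoin. Test haemozoin against that count within each main-QTL genotype, since only one background may respond. Then repeat the test among carriers of the amplified parent's haplotype alone. They share the linked variants, so a slope that persists there points to dosage itself.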